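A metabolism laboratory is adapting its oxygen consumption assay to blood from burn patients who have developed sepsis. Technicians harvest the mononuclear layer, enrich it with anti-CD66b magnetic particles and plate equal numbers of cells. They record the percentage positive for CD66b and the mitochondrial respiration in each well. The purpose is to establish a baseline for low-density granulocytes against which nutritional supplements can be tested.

A magnet retains any cell carrying enough particles. In sepsis, this can mean G granulocytic cells that are CD66b-high CD14⁻CD15⁺, together with M monocytic cells that are CD66b-low CD14⁺CD15⁻. Among N recovered cells, the recorded purity is

P = (G + M)/N.

Replacing a granulocyte with a monocytic cell leaves P unchanged. Finding G therefore requires a second marker, CD14.

Now define f = M/(G + M). If each granulocyte contributes a signal q and each monocytic cell contributes rq, the average, ignoring other cells, is q(1 − f + fr). The monocytic portion is consequently

S = fr/(fr + 1 − f).

Monocytes generally respire more than mature neutrophils. With hypothetical values of f = 0.2 and r = 6, the baseline doubles and 60% of it is monocytic, even at perfect CD66b purity.

The procedure follows from the need to measure f or bring it near zero.

1. Label each sample, before and after enrichment, for viability, CD14, CD66b, CD15, CD33, CD11b and HLA-DR.
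2. Keep monocyte-sized events when gating live single cells, or M will be undercounted. Display CD66b against CD14, treating CD15 as corroboration because its separation can be weak in sepsis.
3. Place positive thresholds with fluorescence-minus-one controls, split low from high by the visible populations and tabulate both shares for each donor. Imaging helps rule out aggregates.
4. For a granulocyte baseline, plate sorted CD66b-high CD14⁻ cells, or begin with CD14 depletion and measure f again.
5. Otherwise, report respiration for PBMC-derived CD66b⁺ cells with their composition, and test whether it tracks f and whether group differences persist after adjustment. Neither subset earns a suppressor cell name without a T-cell assay.

The algebra cannot predict f. Support for this mixture in sepsis is still slight, and its extent after burns must be read from the laboratory's own samples.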